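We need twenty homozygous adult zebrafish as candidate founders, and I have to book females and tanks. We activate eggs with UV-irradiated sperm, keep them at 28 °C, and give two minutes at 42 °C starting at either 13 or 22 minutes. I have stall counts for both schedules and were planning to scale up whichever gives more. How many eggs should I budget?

The usual budget multiplies the best stall rate by a standard survival figure, which wrongly assumes that all doubled embryos are equally healthy. Their health depends on the stage heated. Your schedules fall on either side of the best-tolerated moment, near 18 minutes, when pronuclear fusion is finishing and prophase has not begun.

Run a pilot before booking. Locate the end of fusion by staining DNA and α- and γ-tubulin in unheated embryos fixed every two minutes from 10 to 30. Across several synchronized clutches, try starts two minutes apart around that stage, alongside your present ones.

For each start, measure four fractions: clean stalls per treated egg (s), normal day-one embryos per clean stall (n), larvae with swim bladders per normal embryo (b), and adults per such larva (a). Verify diploidy and the absence of a paternal marker. Then calculate:

Eggs needed = 20 / (s × n × b × a).

Until you know a, allow for losing three quarters or more of the larvae. Add a margin for poor clutches. An 18-minute start has not been shown to improve yield per egg or adult survival, so let your own counts set the booking.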